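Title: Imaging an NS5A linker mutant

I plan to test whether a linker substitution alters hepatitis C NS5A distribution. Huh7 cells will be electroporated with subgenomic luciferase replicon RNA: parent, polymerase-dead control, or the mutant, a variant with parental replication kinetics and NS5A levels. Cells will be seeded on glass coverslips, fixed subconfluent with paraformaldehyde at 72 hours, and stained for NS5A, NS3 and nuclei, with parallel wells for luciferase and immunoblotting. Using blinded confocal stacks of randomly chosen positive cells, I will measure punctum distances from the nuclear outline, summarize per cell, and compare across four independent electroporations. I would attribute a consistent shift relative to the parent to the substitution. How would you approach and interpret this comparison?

We need to consider what else could move NS5A puncta relative to the nucleus. The strongest candidate is replication itself, because NS5A distribution changes as viral protein accumulates and membranes are remodeled. A slow mutant fixed at 72 hours could simply resemble an earlier stage of the parent. Here, though, the mutant has parental kinetics and NS5A levels, and the parallel luciferase and immunoblot wells will show whether that holds in each electroporation.

Choosing only positive cells could also mislead us if we sampled typical parent cells but only the brightest mutant cells. Matched replication and abundance make that unlikely, while the polymerase-dead control shows how much staining remains from translation of input RNA. The substitution might alter antibody recognition, but a major loss would probably appear on the blot, and NS3 gives us an independent view of positive cells and their replicase distribution.

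Then there is geometry, since a widely spread cell has more room for distant puncta. Both replicons are in the same cell line, on the same surface, and fixed subconfluent at the same time, so we have no particular reason to expect a difference in spreading unrelated to the mutation. Confocal stacks avoid dependence on one focal plane, and summarizing per cell stops cells with many puncta from dominating. The short, unselected assay also leaves little opportunity for adaptive mutations or unusual host clones to take over.

I would go ahead as planned, and I am fairly confident that the risk of a misleading comparison is low. A consistent shift across the four electroporations can reasonably be attributed to the substitution in this replicon system, although it would not identify the mechanism. If NS3 shifts too, we would lean toward repositioned replication compartments, whereas a shift in NS5A alone would suggest redistribution of a separate NS5A pool.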